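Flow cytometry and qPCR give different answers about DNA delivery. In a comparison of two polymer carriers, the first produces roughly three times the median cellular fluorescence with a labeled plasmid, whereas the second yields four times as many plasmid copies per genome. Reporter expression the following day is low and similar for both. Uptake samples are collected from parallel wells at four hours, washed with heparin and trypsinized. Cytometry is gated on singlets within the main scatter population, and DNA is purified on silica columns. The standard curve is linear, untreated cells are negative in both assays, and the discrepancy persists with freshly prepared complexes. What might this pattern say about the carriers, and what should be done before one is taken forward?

The carriers may differ more in how they package DNA than in how much they deliver. My best bet is that the second condenses it tightly and quenches the label. Alternatively, the first stays bound during extraction, reducing silica recovery or inhibiting PCR, which a naked DNA standard curve would miss.

Compare free and complexed plasmid fluorescence before and after dissociation with heparin or SDS. Then spike each complex and naked plasmid into untreated lysate and extract. If recovery differs, dissociate before purification, checking dilutions because heparin inhibits PCR.

If both tests pass, run qPCR on sorted live cells, since cytometry excludes plasmid-laden debris and many dying cells.

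Advance neither yet. Low expression suggests poor endosomal escape, unpacking or nuclear entry, so choose on expression and viability across doses and polymer ratios, alongside a proven reagent.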